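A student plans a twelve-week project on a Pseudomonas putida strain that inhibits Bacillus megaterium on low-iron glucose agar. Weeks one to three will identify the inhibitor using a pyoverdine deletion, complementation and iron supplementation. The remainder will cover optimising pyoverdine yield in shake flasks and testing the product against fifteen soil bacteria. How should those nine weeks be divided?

Everything after week three depends on a genetic change having just one consequence. When several products draw on a common source, damage there can deplete them together, while only the expected loss is noticed. In fruit flies, a mutation assigned to one protein can also lower a second encoded by the same RNA, possibly by affecting that message's translation.

The unnoticed partner here would be another antimicrobial. The student could spend nine weeks maximising a nearly inactive compound, even selecting a medium in which antagonism disappears.

Disabling pyoverdine biosynthesis can abolish a separate inhibitory activity, though the mechanism and frequency are unknown. The three opening tests therefore establish only pathway dependence. Reserve weeks four to six for identification. Purify pyoverdine on C18, eluting with 70% acetonitrile, remove the solvent and verify purity. Assay doses spanning natural production on the original lawn, with iron-saturated and solvent controls. Meanwhile, check whether glucose and casamino acid cultures uncouple production from activity. Give the last six weeks to yield and spectrum only if pyoverdine accounts for the zone, and otherwise to activity-guided fractionation.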